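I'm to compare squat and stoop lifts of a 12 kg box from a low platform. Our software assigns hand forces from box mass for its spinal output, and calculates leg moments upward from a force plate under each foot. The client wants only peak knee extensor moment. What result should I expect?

An assumed load makes me wary, since its error spreads to anything calculated from it. Assuming one relaxation process in a protein droplet that has two can similarly give much too short a time.

Here the platform briefly shares the weight. Spinal peaks in handling's first and last quarters can run up to about 25% high and shift towards pickup or placement. Results differ between labs, so those would need checking against measured hand forces or the maximum pelvis residual.

But my knee moments come from measured ground forces and leg motion. The assumed hand forces never enter that calculation. I'll run it as usual, compare each person's peaks, and expect larger extensor moments in the squat.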